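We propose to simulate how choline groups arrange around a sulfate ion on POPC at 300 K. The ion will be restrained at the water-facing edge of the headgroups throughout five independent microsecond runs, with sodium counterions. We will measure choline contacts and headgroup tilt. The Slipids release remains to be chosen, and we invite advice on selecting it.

Review: The ion might ordinarily drift away before enough contacts accumulate, but the restraint prevents that.

Choosing a release by its best-fitted region can mislead when the measurement falls in an adjoining region that has paid for the fit. The 2020 update worsens sn-1 order and erases the depth offset between POPC's esters, probably through its backbone refit, so the original is preferable for solutes lodged there.

This sulfate is held well above the esters, however, and both measurements concern the headgroup, which the update describes better. The customary criterion therefore suits the job. Take the release with the better headgroup and glycerol order, the 2020 update, and proceed.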